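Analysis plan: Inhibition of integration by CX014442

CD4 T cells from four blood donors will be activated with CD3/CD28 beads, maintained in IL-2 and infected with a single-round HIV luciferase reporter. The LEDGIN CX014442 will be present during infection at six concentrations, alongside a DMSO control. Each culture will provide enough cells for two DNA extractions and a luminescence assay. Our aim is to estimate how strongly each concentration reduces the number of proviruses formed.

The primary endpoint will be day 3 integrated copies per cell, measured by nested Alu-LTR qPCR against a single-copy gene. Writing this as I(dose, day), we will fit I(d,3)/I(0,3) for each donor. DMSO-normalized luciferase per unit protein, divided by that ratio, will estimate expression per provirus.

We will not wait for unintegrated DNA to clear. Expressing cells appear to be outgrown while silenced proviruses persist, so within a week the DMSO cultures could lose enough copies to erase or reverse the drug's apparent effect.

To detect this, we will assay the same cultures on day 7 and compute R(d) = I(d,7)/I(d,3). If R(d)/R(0) increases with dose, day 7 values will be reported only as persisting proviruses, regardless of cell counts. Raltegravir at matched IC50 multiples will serve as a reference for reduced integration alone, though its highest doses may also leave quiet proviruses.

Outgrowth has not been directly demonstrated, and day 3 may already include some selection. We will therefore show retention separately for each donor and add day 2 and day 4 samples in replicate wells.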